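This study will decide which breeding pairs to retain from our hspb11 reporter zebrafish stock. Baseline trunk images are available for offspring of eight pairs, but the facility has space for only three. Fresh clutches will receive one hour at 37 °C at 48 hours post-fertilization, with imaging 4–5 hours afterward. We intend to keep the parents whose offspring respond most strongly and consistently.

Only embryos heated without anesthetic will contribute to the ranking. The response apparently depends on heat-provoked muscle activity, and standard tricaine during the pulse removes it. Immobilizing clutches beforehand for convenient handling would leave us choosing breeders on noise.

Each pair will supply four sets of 20–30 reporter-positive embryos, crossing heat or no heat with tricaine (about 640 μM) or none during that hour. We will record whether warming increases movement. Unanesthetized sets will first be immobilized at imaging, in a uniform orientation.

The selection score will be mean heated trunk fluorescence divided by mean unheated fluorescence, both without tricaine. We will retain the three pairs scoring consistently highest across repeat clutches. The corresponding tricaine ratio, expected to be near one, will be reported separately and never averaged into the score. Any ranking set accidentally anesthetized during heating will be replaced before its parents are judged.

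Because this behavior is documented for just one line and regimen, the tricaine ratio will also check that it holds in our stock.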